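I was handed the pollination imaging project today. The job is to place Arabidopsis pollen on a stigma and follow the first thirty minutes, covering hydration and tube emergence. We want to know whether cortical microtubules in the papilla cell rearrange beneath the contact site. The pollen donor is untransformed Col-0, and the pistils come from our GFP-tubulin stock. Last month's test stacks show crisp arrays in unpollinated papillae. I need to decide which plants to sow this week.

A hasty decision would reject our GFP-tubulin stock just because the experiment involves hydrating pollen, and I would lose months replacing it. Tubulin fusions do stay mostly diffuse inside Arabidopsis grains. If I needed those arrays, I would make a moderately expressing LAT52::mCherry-MBD line, using the MAP4 microtubule-binding domain.

But my pollen is unlabelled, and the microtubules I am measuring belong to the papilla. That is a somatic cell, where tagged tubulin normally works, and the test stacks already resolve its arrays. I will sow the existing stock and the Col-0 donors.

I will emasculate buds the day before imaging, take a baseline stack, add a single grain and record at fixed intervals. I can then compare filament density and orientation under the contact with a distant region of the same cell. Unpollinated papillae given the same illumination will control for bleaching and light damage.

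Reports on these markers differ between labs, so I should still check ours. I will confirm that oryzalin removes the filaments and that the pistils set seed normally.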